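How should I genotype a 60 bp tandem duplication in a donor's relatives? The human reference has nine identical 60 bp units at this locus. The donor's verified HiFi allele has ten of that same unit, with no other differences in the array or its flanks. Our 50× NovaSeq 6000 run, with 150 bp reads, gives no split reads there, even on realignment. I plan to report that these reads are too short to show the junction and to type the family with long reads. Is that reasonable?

A read can reveal a junction by splitting only if its sequence fits the variant better than it fits the unchanged reference. Here no read can, so your plan is right.

Often, an absence of split reads would not justify that conclusion. About three quarters of unsupported tandem duplications in human Illumina data have distinguishable junctions, and most of those suffer from a lack of correctly sequenced crossing reads. That possibility arises when joining the copies creates new sequence, as it can when repeat units differ. One then has to measure how distinctive the junction is and how many error-free reads cover it.

Your verified allele already settles the matter. Nine identical units make a perfect 540 bp array, and a tenth extends it to 600 bp. Any 150 bp stretch inside the longer array also occurs in the shorter one. A stretch overlapping either flank matches the reference too, and none can reach both flanks. Even flawless reads at unlimited depth would align end to end.

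Go ahead as follows.

1. Report the donor's duplication from the HiFi evidence, as a change from nine units to ten. Left-align its position, since the extra unit could be placed anywhere in the array.
2. State that the absence of split reads is expected and does not count against the call.
3. Sequence the relatives with HiFi, and keep reads that span the whole array and anchor in unique sequence on both sides.
4. Measure the array length in each read and divide by 60 to obtain the number of units.
5. Group each person's reads by unit count and report both alleles.

For the donor's report, write: "The duplication lies in a perfect repeat longer than the short reads and creates no distinguishing 150 bp sequence. Genotyping therefore uses spanning long reads."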